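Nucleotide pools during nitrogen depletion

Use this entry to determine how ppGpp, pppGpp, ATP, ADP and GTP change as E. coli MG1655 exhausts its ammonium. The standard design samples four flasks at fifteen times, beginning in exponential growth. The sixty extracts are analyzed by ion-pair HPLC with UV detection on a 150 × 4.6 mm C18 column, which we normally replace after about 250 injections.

Treat the column routinely with 50 mM EDTA at pH 8.0, and be ready to measure ppGpp and pppGpp on a second column. The ppGpp peak can split after just 30–50 injections, and its sharp portion alone understates the amount by an unknown margin.

1. Filter cells quickly into cold acetic acid, because spinning them down depletes ATP. Add standards to duplicate frozen samples before extraction to track losses.
2. Document the area, width and symmetry of pure ppGpp when the column is new and at ten-injection intervals. Good ATP and GTP peaks cannot vouch for it.
3. Consult the column's specifications to make sure pH 8 is safe.
4. After each 20–25 injections, apply 20 mL of 5% acetonitrile and then 20–30 mL of the EDTA solution. It captures phosphate-binding divalent metals, the likely culprits, which survive ordinary cleaning.
5. Clear the EDTA at once with 30 mL of 5% acetonitrile, or strong solvent will precipitate it. Finish with the regular organic wash and ion-pair reagent until retention stops drifting.
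6. Tighten the schedule if ppGpp distorts between treatments, and suspect physical damage if treatment fails. The onset figures come from one laboratory, the metals are inferred, and the interval and volumes need checking against your standard.
7. Assess extracts spiked at expected concentrations. Maintenance does not guarantee detectable basal ppGpp, a level baseline or any pppGpp peak.
8. If that assessment fails, reserve C18 for housekeeping nucleotides and use isocratic strong anion exchange (5 µm, 150 × 4.6 mm). Elute at 1.5 mL/min with 0.36 M ammonium phosphate, pH 3.4, containing 2.5% acetonitrile, and monitor 252 nm. Allow about five OD600 units for basal samples. Spike every 10–20 runs, since peaks elute earlier as this column ages.
9. Divide every result by that nucleotide's recovery, (spiked area − unspiked area) / pure standard area. One shared factor is inadequate, as roughly half the ppGpp may be lost against a fifth of the ATP.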